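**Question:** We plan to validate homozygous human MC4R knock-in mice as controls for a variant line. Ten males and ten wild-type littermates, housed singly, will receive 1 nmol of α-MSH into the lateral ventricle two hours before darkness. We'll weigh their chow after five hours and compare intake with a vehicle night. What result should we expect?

**Best answer:** Your comparison rests on one stimulus, of a size customarily picked to give a big effect. Once a response has reached its limit, the machinery behind it can weaken considerably without changing what you measure. Immunologists meet this when they immunise with a protein densely coated in a small chemical group. B cells recognising that group dominate so completely that a mutation which increases dominance seems to do nothing.

Your limit is maximal suppression of feeding, so expect matching genotypes and a misleading case for calling the line normal. Human MC4R knock-ins are less sensitive to α-MSH, but this shows at about 40 pmol and is already hidden at about 200 pmol. You would be giving five times that.

Run vehicle, 40 pmol and 200 pmol instead, each in 2 µL. These amounts rest on limited evidence, so pilot the low one in wild-type littermates and keep it near the smallest that reliably works. Normalize intake to each mouse's baseline and test the genotype-by-dose interaction. A deficit confined to the low dose indicates reduced sensitivity.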